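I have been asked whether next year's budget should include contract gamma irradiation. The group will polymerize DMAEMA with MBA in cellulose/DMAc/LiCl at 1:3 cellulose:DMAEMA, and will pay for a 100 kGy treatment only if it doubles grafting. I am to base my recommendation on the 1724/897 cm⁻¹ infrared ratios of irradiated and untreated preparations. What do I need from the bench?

A quick reading of directly precipitated solids would credit irradiation with a doubling of grafting that it cannot demonstrate. Separate PDMAEMA microgel supplies most of that signal, even after washing. This dose more than doubles the unseparated ratio, yet adds under half once particles are removed, and even that remainder isn't necessarily grafted.

I need both mixtures diluted fivefold with DMAc/LiCl, centrifuged at 1,448 × g for 10 minutes, and their supernatants filtered through a 10–16 µm sinter before water precipitation, washing and drying. I'll base the budget recommendation on those samples alone.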